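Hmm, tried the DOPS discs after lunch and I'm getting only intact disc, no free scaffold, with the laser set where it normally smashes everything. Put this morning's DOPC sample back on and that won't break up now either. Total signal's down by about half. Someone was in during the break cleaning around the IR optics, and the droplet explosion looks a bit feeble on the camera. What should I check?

Most likely the cleaning nudged a mirror or lens, so less IR reaches the droplet. Since the DOPC control fails too, your discs are probably fine.

1. Check for a partly closed iris or shifted cover, then scan the laser delay and droplet position for the strongest explosion. If it recovers, the beam was missing the droplet.
2. Measure pulse energy at the laser and just before the chamber. Unusual loss between them suggests clipping or a smeared optic, while low output points to the laser itself.
3. If the energy is normal, have the laser's custodian check alignment, focus and the entrance window, with IR eyewear on.

Don't turn up the power, which could burn a dirty optic. Once DOPC gives this morning's spectrum, rerun the DOPS.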